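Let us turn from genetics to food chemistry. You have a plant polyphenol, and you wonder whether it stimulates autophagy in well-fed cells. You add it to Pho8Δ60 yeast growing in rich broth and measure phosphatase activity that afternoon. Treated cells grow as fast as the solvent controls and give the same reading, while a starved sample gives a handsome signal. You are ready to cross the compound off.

This reporter measures accumulated enzyme, and every doubling spreads that enzyme over twice as much cell material. Modest induction can therefore sink into background even at equal growth rates. Starved cells hardly divide, so their signal offers no reassurance. Stop division with 200 mM hydroxyurea, with and without your compound, and compare activity per unit protein after four and eight hours. Rapamycin will not do, since it induces autophagy itself. We are extrapolating from one mutant, so verify that hydroxyurea alone leaves the reporter flat and Sch9 phosphorylated, meaning TORC1 is still on.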